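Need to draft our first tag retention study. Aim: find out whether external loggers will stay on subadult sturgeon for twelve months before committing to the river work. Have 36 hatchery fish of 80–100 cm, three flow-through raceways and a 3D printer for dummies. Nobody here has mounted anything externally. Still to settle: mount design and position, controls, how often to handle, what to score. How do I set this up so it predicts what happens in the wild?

I'd randomise twelve fish each to two mounts and a handled control, PIT tagging everyone and mixing treatments within raceways. Compare coated stainless wire through the dorsal scutes with padded plates wired beneath the dorsal fin. Practise on carcasses with an experienced tagger.

Seal and ballast dummies to match the logger, under 2% of body weight. Provide river-like flow, gravel and snags, since bare raceways flatter retention.

Check for losses daily, and handle at two weeks, then monthly. Photograph and score wire migration, wounds, looseness and growth, with removal criteria agreed beforehand.

Run the full twelve months, because mounts can creep out late, and analyse time to loss. Treat the result as a best case, confirm it with a small double-tagged river pilot, and fall back on implants if both mounts fail.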